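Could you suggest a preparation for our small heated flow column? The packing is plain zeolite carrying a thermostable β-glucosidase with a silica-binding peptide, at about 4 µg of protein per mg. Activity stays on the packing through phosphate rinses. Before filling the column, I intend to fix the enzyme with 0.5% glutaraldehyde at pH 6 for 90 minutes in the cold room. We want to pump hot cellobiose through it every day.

Your rinses look clean because the peptide withstands buffer, although its grip is reversible. Plain zeolite lacks amines, so lasting attachment requires links between proteins. Brief, cold fixation at 0.5% can leave about half the enzyme removable.

Use 10% final glutaraldehyde for 1.5 hours at 4 °C, then wash three times. Give a sample three five-minute room-temperature elutions in 1 M betaine, pH 6, alongside unfixed packing. Assay solids and eluates; only the unfixed sample should release activity. Ten percent is not a proven optimum and causes clumping, so check cellobiose conversion too.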